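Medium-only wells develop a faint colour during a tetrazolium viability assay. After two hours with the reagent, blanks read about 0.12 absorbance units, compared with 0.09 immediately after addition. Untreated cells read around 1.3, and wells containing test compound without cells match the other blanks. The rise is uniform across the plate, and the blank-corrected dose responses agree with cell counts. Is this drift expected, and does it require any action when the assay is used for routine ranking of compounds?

Yes, this drift is expected, and it needs no corrective action. Tetrazolium reagents undergo slow reduction in culture medium even without cells. Your rise of 0.03 is only about 2.5% of the corrected untreated signal, and because it is uniform, blank subtraction removes it. Your compound-only wells and agreement with cell counts also cover the main concerns about interference.

Carry on ranking compounds with the usual routine:

- Subtract the mean of at least three blanks from the same plate, read at the same time as the samples.
- Keep the medium, serum concentration and incubation time consistent, and protect the reagent from light.
- Include cell-free wells at the top concentration of each new compound, since coloured or reducing compounds can add signal.

Record the blank value for each run. You would only need to investigate if it climbed well above its usual range or became patchy, in which case start with fresh reagent and medium.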